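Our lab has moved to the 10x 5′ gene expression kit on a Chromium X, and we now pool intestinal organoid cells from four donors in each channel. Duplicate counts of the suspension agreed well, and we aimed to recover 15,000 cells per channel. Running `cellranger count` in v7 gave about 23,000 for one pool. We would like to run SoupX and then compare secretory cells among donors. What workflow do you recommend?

Droplets without an intact cell still capture free RNA, whichever end of the transcript you sequence, and they can be called as cells. Their contents look like nearly pure contamination to SoupX. Accepting the default calls can therefore inflate its estimate severalfold and strip real counts from every donor in the pool.

Work channel by channel, since pooled donors share the same background. If the large pool's log-UMI histogram has a distinct lower hump, rerun it with `--force-cells=18000`, or 1.2 times planned recovery. Part of the hump should persist. Its complete loss means you should raise the number.

Put that channel's threshold at the minimum between the humps. Use preliminary clusters to examine what falls below it, and remove those barcodes unless they have their own markers, because capping and filtering can both lose real RNA-poor cells. Recluster, then run `autoEstCont` with the retained counts, new clusters and whole raw matrix.

Evidence for your design is lacking, so compare caps of 17,000 and 19,000 as well. Look for a steady estimate, commonly 10% or less, before correcting.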